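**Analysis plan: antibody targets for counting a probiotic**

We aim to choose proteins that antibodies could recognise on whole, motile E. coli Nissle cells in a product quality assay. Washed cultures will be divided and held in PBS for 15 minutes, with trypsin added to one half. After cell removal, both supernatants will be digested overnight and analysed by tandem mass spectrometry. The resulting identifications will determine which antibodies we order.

We will assign hits to surface-anchored, secreted or cytoplasmic categories before comparing treatments, and shortlist only anchored proteins. Simple subtraction would be misleading because trypsin can change how much exported protein is released or recovered. We therefore anticipate that soluble FlgM may appear exclusively in treated samples, despite overnight digestion of the controls. Such hits will be recorded as showing protease-dependent recovery and will not count as evidence of surface location. Because this expectation is extrapolated from limited Salmonella work, we will check it across independent cultures and verify targets by staining intact cells.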